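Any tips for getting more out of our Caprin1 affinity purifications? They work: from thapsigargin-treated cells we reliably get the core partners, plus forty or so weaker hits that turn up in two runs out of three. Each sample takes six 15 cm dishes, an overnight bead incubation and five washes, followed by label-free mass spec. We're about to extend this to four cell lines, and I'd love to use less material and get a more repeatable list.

I'd first cut the bead incubation to 1 to 2 hours at 4°C, since overnight binding lets weak partners dissociate and background accumulate.

- Use magnetic beads and three quick, cold washes, changing tubes at the last.
- Digest on the beads and use data-independent acquisition, which reduces missing values.
- Compare one, two and six dishes in one line, then match protein input across lines.
- Run four biological replicates with IgG or knockout controls for each line, ranking hits by enrichment rather than presence.

If weak partners still fluctuate, try 0.1% formaldehyde for 10 minutes before lysis, quenched with glycine. TurboID is better for very transient contacts, but needs tagging.

Before scaling up, check granule formation in each line, because thapsigargin sensitivity varies.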